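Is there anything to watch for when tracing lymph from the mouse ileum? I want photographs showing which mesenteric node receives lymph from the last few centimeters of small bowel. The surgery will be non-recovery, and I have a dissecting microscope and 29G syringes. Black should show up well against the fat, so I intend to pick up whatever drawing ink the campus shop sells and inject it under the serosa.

Get AMI black Chinese calligraphy ink, because the bottle you choose decides whether you see a node at all. Under the serosa of mouse intestine, this ink forms a local deposit and reaches the draining node in seconds. Pelikan India ink also forms a neat deposit, but shows no visible drainage, and neither does graphite. That is a by-eye comparison of just one product each, so shop by the brand name. Evans blue and Chicago blue are poor fallbacks, as they spread too broadly to tie a node to one segment.

With the mouse anesthetized and given analgesia, rest the ileum and mesentery on a damp cloth and moisten them every 2–5 minutes. Set the microscope to 6×. Keep the needle flat with the bevel facing up, and inject 10 µl straight from the bottle. You want a little pocket in the wall, which confirms that the tip is not in the lumen.

Frame the string of four similar-sized mesenteric nodes, expect the one nearest the caecum to blacken, and take your picture at 1 minute.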